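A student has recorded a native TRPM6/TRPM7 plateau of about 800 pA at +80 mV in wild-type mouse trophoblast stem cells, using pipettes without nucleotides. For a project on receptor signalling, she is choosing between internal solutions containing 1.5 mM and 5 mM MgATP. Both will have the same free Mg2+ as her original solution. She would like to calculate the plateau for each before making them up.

Dialysis brings the channels to the pipette's MgATP concentration, c. Model the ratio of inhibited to available current as (c/K)^h. Assuming complete block at saturation, the two parts sum to 800 pA, so:

I = 800 / (1 + (c/K)^h).

Borrowing the insensitivity reported after overexpression would make K effectively infinite and predict no loss. Native TRPM6 only lifts K from about 1.5 to 3.2 mM. With K = 3.2 mM and h = 1.8, she should expect roughly 640 pA at 1.5 mM but 250 pA at 5 mM, and verify this with interleaved recordings.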